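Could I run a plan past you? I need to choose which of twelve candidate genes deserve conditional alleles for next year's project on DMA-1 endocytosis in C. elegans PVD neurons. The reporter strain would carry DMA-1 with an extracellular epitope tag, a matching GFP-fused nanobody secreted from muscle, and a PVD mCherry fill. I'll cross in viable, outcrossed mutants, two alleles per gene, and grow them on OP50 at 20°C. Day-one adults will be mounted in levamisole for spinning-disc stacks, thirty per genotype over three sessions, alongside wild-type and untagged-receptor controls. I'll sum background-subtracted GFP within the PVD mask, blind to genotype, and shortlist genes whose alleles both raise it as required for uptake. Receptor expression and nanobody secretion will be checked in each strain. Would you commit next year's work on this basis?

Let me picture one GFP nanobody after it leaves the muscle. It binds DMA-1 on the PVD surface, enters with the receptor, remains fluorescent in early endosomes, and is then recycled or sent to acidic compartments, where it dims and is degraded. Your mask includes both the surface and the interior, and in thin dendrites these are optically inseparable. Uptake itself therefore removes nothing from the sum, since signal falls mainly with later quenching and destruction.

That makes an increase ambiguous. Blocking uptake could raise GFP by stranding receptor on the surface, but so could defective acidification, endosome maturation or lysosomal delivery, with uptake entirely normal. Conversely, a real uptake mutant might gain surface signal while losing endosomal signal, and barely change overall. Two alleles would agree just as well under any of these explanations.

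Other worries seem better covered. The untagged control reveals nonspecific capture, and your expression and secretion checks address altered supply. Levamisole is common to all genotypes and unlikely to create a selective difference during brief imaging. None of these controls, however, tells me which side of the membrane the extra GFP occupies. Counting puncta would not settle that either, because surface clusters can resemble endosomes.

What would distinguish them is access from outside. A protease site between the nanobody and GFP would let an inducible, secreted protease release surface fluorescence while largely sparing what was already inside. Uptake mutants should show a larger removable share, whereas disposal mutants should accumulate protected signal.

I would not commit next year on summed GFP alone, because I am fairly sure it risks selecting degradation genes as uptake genes. My one change is to base the shortlist on surface versus internal signal across all twelve candidates, using such a stripping assay once it demonstrably separates a known uptake mutant from a known lysosomal one. It will take some development, but probably less than making the wrong conditional alleles.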